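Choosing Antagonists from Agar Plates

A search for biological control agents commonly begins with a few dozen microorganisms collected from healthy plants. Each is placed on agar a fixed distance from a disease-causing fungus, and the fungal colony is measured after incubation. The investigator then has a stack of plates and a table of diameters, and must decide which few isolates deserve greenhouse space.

Transfer an equal plug of pathogen mycelium from every plate to fresh medium, avoiding the antagonist. Diameter alone cannot separate death from temporary arrest, and modest inhibitors may be lethal. Once pathogen-only plugs have grown well, express each plug's new growth as a percentage of theirs. Zero suggests killing, provided no antagonist emerges. Use at least two pathogen strains, because susceptibility differs, and a non-antagonistic isolate, because mere company slows growth. Favor candidates that sharply reduce one strain's regrowth and inhibit the rest beyond that isolate's level, then test them on plants alongside strong reversible inhibitors.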